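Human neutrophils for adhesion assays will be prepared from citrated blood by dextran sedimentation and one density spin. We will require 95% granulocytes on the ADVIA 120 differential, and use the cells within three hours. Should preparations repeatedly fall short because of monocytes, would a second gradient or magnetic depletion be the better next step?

Both options trust a purity test based on a property that purification can alter. Perturbed cells may fall below a detection threshold while still being present. Receptor probes can miss impaired T cells in tumours in this way, probably because those cells cannot bind them firmly enough.

Your threshold is peroxidase staining, and crossing it makes a neutrophil look like a contaminant. You could spend time and cells removing monocytes that are not there.

Even gentle separation releases myeloperoxidase, shifting some neutrophils into the monocyte gate, so change the measurement first. Keep the unaffected nuclear (baso) channel for cell numbers, and apply your 95% criterion to a 400-cell stained cytospin. Purify further only if the slide also fails.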